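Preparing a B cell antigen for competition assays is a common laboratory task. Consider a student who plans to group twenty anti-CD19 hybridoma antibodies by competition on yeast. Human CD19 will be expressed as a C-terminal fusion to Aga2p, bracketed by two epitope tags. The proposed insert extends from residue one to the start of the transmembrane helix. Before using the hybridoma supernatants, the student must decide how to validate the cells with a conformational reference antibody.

Short segments at the ends of CD19 can determine most of its display signal. Including the native signal peptide and the 13 largely hydrophobic membrane-proximal residues markedly reduces both tags and brings conformational binding close to nil. A single full-length insert thus confounds these losses with the weakness of the wild-type fold.

The student should construct versions carrying both segments, one or the other, and neither, then measure both tags and reference binding in three independent inductions. Heating the cells should reduce any binding that reports folding. The best version is P20 to P278, which lacks both segments.

Impaired folding is the likelier reading of what the segments do beyond lowering display. Finding equal conformational binding per displayed molecule with and without them, in a variant bright enough to measure, would argue for a delivery defect alone.

Trimmed wild type still binds weakly because its own stability and folding are limited. The student should therefore mutagenize P20 to P278, sort for binding relative to display, and group the antibodies on an improved variant confirmed as monomeric by size-exclusion chromatography.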